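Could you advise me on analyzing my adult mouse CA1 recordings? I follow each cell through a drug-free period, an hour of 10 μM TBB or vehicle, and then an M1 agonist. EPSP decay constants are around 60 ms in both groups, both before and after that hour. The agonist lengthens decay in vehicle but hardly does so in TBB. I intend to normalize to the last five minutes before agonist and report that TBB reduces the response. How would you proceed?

A hasty verdict would wrongly dismiss your result as a ceiling effect. That concern applies when a CK2 inhibitor slows decay by itself, which can happen even with SK channels blocked. The already long EPSP then barely responds to an M1 agonist, although SK current is still being inhibited, and normalization conceals the altered starting point. In that case, you would need to measure apamin-sensitive current to interpret the block.

Your cells, however, stay near 60 ms throughout TBB exposure and match the vehicle group. Laboratories get mixed results with these inhibitors, so each preparation needs checking, and your continuous recordings supply that check. There is no baseline shift for normalization to hide.

Go ahead with your analysis. Divide each cell's decay constant in agonist by its average over the five minutes before application. Estimate the difference between TBB and vehicle with a confidence interval, and show the raw time courses alongside so readers can see the stable baseline. If the interval supports it, report that TBB reduces the agonist's prolongation of EPSPs.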